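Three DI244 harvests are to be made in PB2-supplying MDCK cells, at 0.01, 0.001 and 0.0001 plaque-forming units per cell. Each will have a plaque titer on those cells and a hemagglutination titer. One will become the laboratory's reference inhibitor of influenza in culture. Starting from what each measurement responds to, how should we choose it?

Hemagglutination counts particles, and plaques count those that spread when given PB2. Neither measures interference, and production at 0.0001 leaves both normal while weakening suppression over tenfold. Potency must therefore come from standard virus output. Give ordinary cells 125 μL of harvest per million, challenge at multiplicity 0.01, and plaque the 24-hour medium on ordinary cells. Then fold suppression equals the medium-only control's yield divided by the treated yield. Keep the challenge low, because 10 hides differences. Produce at 0.01 by default, and choose the harvest with the largest ratio.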